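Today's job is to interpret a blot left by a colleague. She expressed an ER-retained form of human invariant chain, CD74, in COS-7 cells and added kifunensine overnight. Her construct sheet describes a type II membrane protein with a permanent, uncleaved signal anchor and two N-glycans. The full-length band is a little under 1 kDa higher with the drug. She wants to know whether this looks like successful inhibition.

With EDEM1 I would hesitate, since it loses its signal sequence gradually, and a treatment that favored the uncleaved form could mimic extra sugar. That requires a protein with both cleaved and uncleaved forms. CD74 keeps its anchor under either condition, leaving no signal cleavage for the drug to delay.

So I will do the usual arithmetic. Two glycans, each spared one to four mannoses at 162 Da, gain about 0.3–1.3 kDa. Her band fits, and I will tell her that it looks like successful inhibition of trimming.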